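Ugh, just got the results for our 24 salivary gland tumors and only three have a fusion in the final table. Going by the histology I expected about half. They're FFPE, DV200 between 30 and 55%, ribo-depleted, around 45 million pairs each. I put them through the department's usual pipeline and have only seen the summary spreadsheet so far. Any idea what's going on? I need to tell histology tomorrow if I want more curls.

My best bet is that the pipeline filtered out real fusions, so get the unfiltered calls and QC today, before ordering curls. These are the likely causes, in order:

1. The filters are too strict for FFPE. Read thresholds, caller consensus and reading frame requirements can all remove drivers. Search the raw and discarded calls for MYB, MYBL1, NFIB, MAML2, PLAG1, HMGA2, ETV6 and EWSR1, and rescue convincing hits. PLAG1 promoter swaps and MYB::NFIB junctions in untranslated regions are easily lost. If a driver was dropped as too frequent in past cases, ask which callers reported it in those cases, since one noisy caller can make a real fusion look like a common artifact.

2. The libraries have too few unique fragments. Your depth is reasonable, but if negatives have higher duplication, shorter inserts or more residual rRNA than the three positives, remake them with more input or use a targeted RNA panel.

3. Some rearrangements make no fusion transcript. Enhancer hijacking is typical of acinic cell carcinoma and occurs in adenoid cystic carcinoma, so check NR4A3 and MYB expression, respectively, and confirm by immunohistochemistry or FISH.

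Tomorrow, request curls only for unexplained negatives with poor libraries and too little usable RNA left. Three or four 10 µm curls from a tumor-rich block usually suffice. Have unstained slides cut at the same sitting, so you can fall back on FISH without refacing the block. If the files don't arrive in time, ask histology to hold the blocks for a few days.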